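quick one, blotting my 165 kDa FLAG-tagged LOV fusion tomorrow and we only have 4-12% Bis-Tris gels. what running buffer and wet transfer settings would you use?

Use MOPS SDS running buffer, then wet transfer overnight at 30 V for about 16 hours at 4 °C. A 4-12% Bis-Tris gel is fine for 165 kDa, and MOPS resolves that range better than MES.

Heat the samples in LDS buffer with 50 mM DTT at 70 °C for 10 minutes, since boiling can aggregate large proteins. Load about 20 to 30 µg of lysate beside a prestained ladder reaching 250 kDa, plus an untagged lysate to identify background FLAG bands. Run at 150 V for 75 to 90 minutes, stopping before your loading control runs off.

For the transfer, use Bis-Tris/Bicine buffer (NuPAGE type) with 10% methanol, as more methanol makes it harder for large proteins to leave the gel. Ordinary Tris-glycine with 10% methanol also works if you equilibrate the gel in it for 10 minutes. I'd use 0.45 µm PVDF, wetted in methanol first, though nitrocellulose is fine too. If you need the result the same day, use 100 V for 90 to 120 minutes in cold Tris-glycine buffer with an ice pack and stirring. Those voltages are for a full tank such as a Mini Trans-Blot. In a compact XCell II module, use 30 V for 90 to 120 minutes, or about 15 V overnight.

Before blocking, check with Ponceau that the upper part of each lane has transferred, and look for the 250 kDa marker on the membrane. If Coomassie shows plenty of large protein left in the gel, add 0.02% SDS to the transfer buffer next time. Block in 5% milk in TBST for an hour and start with anti-FLAG M2 at 1:1,000.

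The 4% end of the gel is sticky and tears easily, so trim off just the wells and lift it from the bottom.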